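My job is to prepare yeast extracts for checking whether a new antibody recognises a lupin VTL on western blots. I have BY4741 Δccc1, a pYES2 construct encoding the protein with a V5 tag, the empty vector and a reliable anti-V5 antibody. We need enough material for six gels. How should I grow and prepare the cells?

A cross-reacting yeast band is the first worry, but the empty vector gives me a control lane that will identify it.

I am using one convenient host for a foreign protein, and a host's genetic background can determine whether that protein's activity produces a phenotype. Indeed, plant VTLs can rescue Δccc1 on high iron in DY150 and fail in BY4741, for unknown reasons. To mislead me, though, that effect needs an experiment in which growth stands for transport. Mine asks only whether an antibody binds denatured protein, and V5 will tell me independently whether the protein is there.

I have no reason to send for DY150. I will grow the BY4741 transformants without uracil, induce with galactose at ordinary iron levels, and break the cells with glass beads and protease inhibitors. Then I will probe duplicate blots with the two antibodies and look for matching bands.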